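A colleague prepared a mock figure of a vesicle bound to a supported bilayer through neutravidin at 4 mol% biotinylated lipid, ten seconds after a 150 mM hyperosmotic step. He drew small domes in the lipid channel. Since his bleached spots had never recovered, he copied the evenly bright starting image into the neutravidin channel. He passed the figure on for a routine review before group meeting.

Put a dark hole under every dome in the neutravidin panel. Absent recovery shows only that bonds barely diffuse. A growing blister stretches them, supplying a much stronger drive that moves them aside intact, even near saturation. Crowding makes the holes small, closely spaced and peripheral, but they still lose essentially all their label. Leave the centre largely intact, omit bright rims and enlarge the patch by about the holes' area. Since evidence for bond conservation is modest, check in real early images that total background-subtracted linker signal holds steady after correcting for photobleaching.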